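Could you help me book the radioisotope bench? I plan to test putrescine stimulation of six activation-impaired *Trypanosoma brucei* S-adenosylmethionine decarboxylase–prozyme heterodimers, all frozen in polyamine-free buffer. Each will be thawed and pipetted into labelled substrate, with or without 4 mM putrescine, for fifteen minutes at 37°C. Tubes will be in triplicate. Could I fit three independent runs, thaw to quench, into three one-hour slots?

Your timetable gives each protein only the length of the assay to respond to its activator. Whenever impaired samples get one early look, those that are merely late are scored as unable. A *Pseudomonas* mutant given back its missing gene can seem unrescued in bean leaves at four days, yet be restored by two weeks, possibly because the plasmid expresses the gene differently.

Your quench could be that early harvest. Putrescine appears to activate this enzyme slowly, even at millimolar concentrations, so you might dismiss a heterodimer that can really be stimulated 20-fold or more. Triplicates would all share the bias.

Allow about three hours per run instead. Set up each protein without substrate, add 4 mM putrescine or buffer, and hold both arms capped at 37°C for two hours. This reportedly gives maximal stimulation without changing basal activity, but confirm that your mutants' basal rates hold, since decay would inflate the ratios. Start with a little prewarmed substrate, maintaining the putrescine concentration. The preincubation involves no label, so you can keep your slots if you begin each run elsewhere, a good two hours ahead.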